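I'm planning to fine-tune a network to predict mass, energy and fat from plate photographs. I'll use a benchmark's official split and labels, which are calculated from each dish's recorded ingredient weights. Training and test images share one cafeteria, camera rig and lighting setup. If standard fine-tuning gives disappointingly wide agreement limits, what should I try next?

Most people would suspect a shift in imaging conditions, but your shared rig and lighting make that unlikely.

I'd look at how the answers were made, by adding up separately recorded quantities. One wildly wrong entry spoils every figure derived from it, and statistics that square the errors can end up describing little else.

Here, an inflated weight for salad dressing would raise the reference fat and energy together. Your network would predict the ordinary salad it sees, and appear erratic and biased low. Fewer than one bad dish in a hundred can widen the limits as much as tenfold, so you might abandon a good model.

Audit the labels, preferably now, before predictions can influence you. Scan each split for impossible servings. Compare every ingredient with its usual portion and check the sums, since a believable total can conceal a corrupt entry. View the flagged photographs, fix only independently evident mistakes such as decimal slips, and recalculate mass and all nutrients. Exclude what can't be repaired, but never drop a dish just because you predicted it badly. Publish scores for the same predictions on both official and corrected labels, with the numbers fixed and excluded.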